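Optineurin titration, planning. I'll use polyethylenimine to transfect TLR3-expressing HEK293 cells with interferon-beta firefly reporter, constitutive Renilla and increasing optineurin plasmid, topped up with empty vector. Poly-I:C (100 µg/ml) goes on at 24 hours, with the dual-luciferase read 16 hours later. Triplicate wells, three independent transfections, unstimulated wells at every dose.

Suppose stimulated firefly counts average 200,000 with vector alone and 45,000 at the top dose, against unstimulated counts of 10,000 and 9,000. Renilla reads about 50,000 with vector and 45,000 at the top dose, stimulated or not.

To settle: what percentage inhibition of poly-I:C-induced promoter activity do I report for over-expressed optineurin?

I first want to know whether the top dose could lower firefly counts simply by burdening the cells. Heavy over-expression can compete for transcription and translation, or reduce viability, and topping up with empty vector equalises the DNA without equalising the protein being made. To explain a fall from 200,000 to 45,000, though, that burden would have to cut expression more than fourfold. Renilla falls by only 10%, and unstimulated firefly falls by the same 10%. So I see a small general effect, which normalisation removes.

Could the burden appear only after stimulation? Double-stranded RNA can inhibit translation, and optineurin might conceivably worsen that. But Renilla is unchanged by poly-I:C at either dose, and over 16 hours a shutdown of the required size should show. An effect on all inducible promoters that spares both constitutive and basal expression is not strictly excluded, but nothing here points to one. I would need an unrelated inducible reporter only to make a broader claim about pathway selectivity.

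Now I can work through the firefly-to-Renilla ratios. With vector alone, I get 4.0 stimulated and 0.2 unstimulated, so the induced activity is 3.8. At the top dose, I get 1.0 stimulated and 0.2 unstimulated, so the induced activity is 0.8. The fraction remaining is 0.8/3.8, or about 21%. Comparing fold induction, which drops from 20 to 5, would give 75%, but that leaves basal activity in the comparison, and my question concerns the part induced by poly-I:C.

I would report about 79% inhibition of poly-I:C-induced interferon-beta promoter activity at the top optineurin dose, stating that the values were normalised to Renilla and the matched unstimulated baseline was subtracted.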